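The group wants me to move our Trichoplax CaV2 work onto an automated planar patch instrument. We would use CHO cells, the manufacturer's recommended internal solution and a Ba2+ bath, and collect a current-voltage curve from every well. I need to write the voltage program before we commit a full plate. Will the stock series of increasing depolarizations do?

Normally I'd run the stock series and extend the rests if the currents weakened. That assumes a modest wait resets the channel, which fails for Trichoplax CaV2 in whole-cell recordings from HEK-293T cells. There its Ca2+ currents are stable, yet its Ba2+ peaks keep sinking even with a minute at -100 mV between pulses. If that happens on our instrument, every well could give the same misshapen curve, and their agreement would fool me.

In HEK-293T cells, stepping to -200 mV for 50 ms just ahead of each test pulse stops the decay. The resulting current is steady but smaller than the opening Ba2+ response without that step, so I should judge success by flatness.

The fix isn't established for CHO cells or our solutions. I'll first repeat a +10 mV pulse from -100 mV every 30 s. If it fades, I'll compare peak against pulse number with and without the prepulse, in just a few wells because -200 mV can break seals. If the decline disappears, the prepulse goes into the program for the whole plate.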